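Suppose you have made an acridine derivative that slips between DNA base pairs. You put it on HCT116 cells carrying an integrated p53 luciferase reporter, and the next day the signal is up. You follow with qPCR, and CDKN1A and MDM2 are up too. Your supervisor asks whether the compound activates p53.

A quick yes would credit p53 with something it may not have done. Intercalators that loosen nucleosomes, doxorubicin included, can switch on such reporters without p53, and at least one induces endogenous targets that way. Your two assays could mislead you together. So repeat both in matched wild-type and p53-knockout cells. Include etoposide, which breaks DNA without evicting histones and should activate the reporter only in wild-type cells. Call your compound's response p53-dependent if knockout abolishes it. Laboratories have had mixed results here, so check what your own cells do.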